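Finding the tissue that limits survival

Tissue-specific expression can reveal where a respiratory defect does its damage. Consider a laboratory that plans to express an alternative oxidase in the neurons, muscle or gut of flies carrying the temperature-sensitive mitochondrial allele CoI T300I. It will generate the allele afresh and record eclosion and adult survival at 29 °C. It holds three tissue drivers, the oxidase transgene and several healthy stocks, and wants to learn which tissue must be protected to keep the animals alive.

A rescue experiment requires a mutant that is sick without treatment, and T300I alone does not guarantee one. It blocks eclosion and kills adults within five days at 29 °C when CoIII residue 109 is leucine. With proline, found in most stocks including the w1118 examined, it is essentially harmless. Both kinds of donor look healthy. An unchecked donor will therefore probably yield flies that survive whichever tissue expresses the oxidase.

The decisive step is choosing the mother. Sequence the whole mtDNA coding region of the cultures on hand, including germline drivers, and compare it with the original mutant or its parent. Choose the original lineage or the closest match homoplasmic for leucine 109.

Cross donor females to males supplying the components for germline restriction enzyme selection. Bring in the tissue drivers and oxidase through males as well, since only females transmit mtDNA. Confirm both sites and homoplasmy in recovered lines. Retain the donor or a silent mutant from the same selection as a control, and backcross all lines to one nuclear background.

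Next, pilot the mutant without the oxidase. If adults outlive five days, examine CoIII first. Keep a proline line as a suppressed comparison and start again from a leucine donor. Compare tissues only once lethality is reproduced.

Unexplained rescue that follows the maternal line after backcrossing can be mapped. Combine mutant and suppressing genomes by cytoplasmic transfer, then express a germline enzyme that cuts each at a different position. Allow thousands of females, as only about 1–10% may yield recombinants. Identify the segment shared by rescued recombinants retaining T300I, and narrow it with an enzyme cutting nearer. Selectively cut residual wild-type genomes to rule them out, then remake the allele in a background naturally carrying the candidate.

Residue 109 is not known to affect other alleles, so each needs its own donor comparison and pilot.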